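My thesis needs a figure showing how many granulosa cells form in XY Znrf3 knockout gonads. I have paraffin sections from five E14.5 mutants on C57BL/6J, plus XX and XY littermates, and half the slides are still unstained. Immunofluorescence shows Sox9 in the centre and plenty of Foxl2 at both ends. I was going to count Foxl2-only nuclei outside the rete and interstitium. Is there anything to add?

Yes, use the remaining slides to stain Pax8 alongside Foxl2, Sox9 and Nr5a1. Some of those polar nuclei probably belong to feminised supporting-like cells, which increase greatly in this knockout and seem to reach well past the rete. They could inflate your figure substantially, though the error has not been measured in sections.

Score even faint Pax8 as positive if it exceeds negative-control background, because these cells have least Pax8 when they have most Foxl2. Mesonephric tubules serve only to prove that the stain worked.

Record each pole, the centre and the mesonephric border separately. Among Foxl2-positive nuclei, those with Pax8 are possible supporting-like cells, those with Sox9 but no Pax8 are mixed, and those with neither are candidates. Plot 100 × candidates / gonadal somatic cells next to the percentage that includes all Foxl2-positive, Sox9-negative nuclei.

Label the axis "candidate granulosa cells", and don't present the two values as limits. The scheme is unvalidated, Pax8 is imperfectly specific, and precursors can slip through. Firm proportions require single-cell RNA sequencing of individual mutant and littermate gonads.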